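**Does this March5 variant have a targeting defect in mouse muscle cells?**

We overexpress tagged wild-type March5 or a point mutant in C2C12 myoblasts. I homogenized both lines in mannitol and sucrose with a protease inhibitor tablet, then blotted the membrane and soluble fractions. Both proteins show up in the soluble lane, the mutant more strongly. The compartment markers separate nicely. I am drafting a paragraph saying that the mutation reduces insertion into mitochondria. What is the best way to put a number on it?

Hold that paragraph until you know when the protein became soluble. Even with four membrane-spanning segments, tagged March5 can look mitochondrial in intact cells and then appear substantially in the cytosolic fraction. Your mutant might insert poorly, or it might insert normally and be lost more readily during preparation. Markers cannot distinguish these possibilities, because March5 can depart without them.

The suspected culprit is p97/VCP, an ATPase that pulls proteins from membranes and is unaffected by your tablet. I would repeat the experiment this way.

1. Split the harvested cells from each line. Homogenize one portion with the p97 inhibitor NMS-873 in the buffer, trying 10 µM first, and the other with vehicle. Stay on ice and avoid delays. Pretreating the myoblasts could suppress real trafficking, so add it only at lysis.
2. Pellet the nuclei and set aside an input aliquot from the remaining liquid.
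3. Collect mitochondria-rich material at 3,000 × g, then peroxisome-rich material at 100,000 × g. Retain what stays soluble.
4. Load the same number of cells' worth of each sample. Detect March5, TOM20 for mitochondria, PMP70 for peroxisomes and LDH for cytosol. The first pellet will include peroxisomes, while the second should have very few mitochondria.
5. Add the three March5 signals and confirm that they recover the input. Divide the soluble signal by this total for the released share. Separately, divide the second pellet by the two pellets combined for the peroxisome-rich share.
6. Image both proteins in intact myoblasts, ideally tagged at the endogenous locus.

If the inhibitor shrinks the soluble share, loss after homogenization is likely. Otherwise, try other concentrations and test whether waiting before the spins increases it. A mutant that stays soluble and also looks diffuse in cells has a credible localization defect.

The evidence comes from overexpressed, tagged protein in human cells, and neither the mechanism nor the inhibitor's separate effect is established. Your vehicle pairs will test its usefulness in myoblasts.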